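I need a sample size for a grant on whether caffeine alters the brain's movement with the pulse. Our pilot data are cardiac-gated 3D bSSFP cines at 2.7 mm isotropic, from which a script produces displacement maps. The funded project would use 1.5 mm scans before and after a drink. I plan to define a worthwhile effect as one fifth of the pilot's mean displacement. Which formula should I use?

Collect a small pilot at 1.5 mm before calculating anything. If your script uses phase-based optical flow, your present mean may be too high, since resolutions coarser than around 1.8 mm can enlarge its output. One fifth of an inflated mean is an optimistic target that could leave you underpowered. The variability may not transfer either.

Do not count on sharper images revealing more motion. This technique translates intensity changes into displacement, so voxels straddling brain and fluid may add apparent movement. Reprocessing with the final matrix and smoothing width is no assurance against that. The evidence is too thin to provide a conversion.

1. Scan volunteers twice at 1.5 mm, separated by your planned interval, using fixed processing and recording heart rate.
2. Set δ to one fifth of their mean displacement and s to the standard deviation of the paired differences.
3. Use n ≈ 7.85(s/δ)² for 80% power at two-sided 5% significance, allowing extra for small samples and varying caffeine responses.
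4. Add a 2.7 mm scan to those visits, and reuse your old pilot only if the resolutions agree within repeatability.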